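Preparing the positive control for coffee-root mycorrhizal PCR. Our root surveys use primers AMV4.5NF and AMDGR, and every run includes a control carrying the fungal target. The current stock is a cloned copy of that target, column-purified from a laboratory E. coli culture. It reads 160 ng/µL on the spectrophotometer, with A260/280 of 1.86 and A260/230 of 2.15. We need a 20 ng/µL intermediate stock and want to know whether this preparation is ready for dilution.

Accept the stock and dilute it from its reading.

1. Consider the source. Phenolic-rich roots can carry ultraviolet-absorbing compounds into an extract, inflating its concentration and lowering its ratios without necessarily stopping PCR. Those extracts need a trial reaction before anyone rejects them. This stock is a purified plasmid that has never been in contact with root tissue.
2. Read the ratios as usual. Values near 1.8 for A260/280 and 2.0–2.2 for A260/230 are typical of clean DNA, so there is no reason to suspect that problem or to purify again.
3. Divide 160 by 20 to get an eightfold dilution. Mix 10 µL of stock with 70 µL of nuclease-free water.
4. Prepare the usual working dilutions away from the root extracts, because concentrated plasmid easily contaminates other reactions.
5. Run the control alongside a no-template reaction. Expect a band near 300 bp from the control and none from the blank, which checks the reagents and the cycling.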